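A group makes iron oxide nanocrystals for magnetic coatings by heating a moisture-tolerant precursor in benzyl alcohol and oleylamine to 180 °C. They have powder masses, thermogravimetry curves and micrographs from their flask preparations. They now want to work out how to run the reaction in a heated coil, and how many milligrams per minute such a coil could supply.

Powder collected per minute reflects both the oxide formed and the share that escapes the tube. Formation cannot exceed cQM, where c is metal concentration, Q is precursor flow and M is oxide mass per mole of metal. With precursor alone, deposits can block the channel and reduce collection to nothing.

Something must therefore keep the reacting liquid moving. Water mixes poorly with this medium, so it divides it into droplets. Above 100 °C, the water expands into steam while the droplets stay liquid and react. That expansion apparently propels them and keeps the bore clear. It follows that pressurizing to stop boiling may defeat the purpose.

So join 2 mL/min of precursor and 1.5 mL/min of water at a cold tee, pass them through 1 mm bore fluoropolymer coils at the flask temperatures, then cool. Fix the open outlet in a vented, shielded receiver in a hood.

Boiling invalidates residence time calculated as volume over flow, so time a tracer. This approach is demonstrated only for ceria, so check thermogravimetry-corrected recovery against cQM and compare phase and size with your flask product.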